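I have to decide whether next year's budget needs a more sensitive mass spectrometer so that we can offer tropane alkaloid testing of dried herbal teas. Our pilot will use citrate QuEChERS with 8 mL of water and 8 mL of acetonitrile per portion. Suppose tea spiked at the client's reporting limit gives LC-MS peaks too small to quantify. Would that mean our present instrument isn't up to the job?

No, that would not establish it. Your preparation gives smaller peaks from tropane-spiked tea than extraction with only acetonitrile, so you could be buying an instrument to replace signal that the water cost you.

Base the pilot on unwetted tea, with a wetted arm that is otherwise identical, and compare raw areas. Include a naturally contaminated batch in both arms, as spiking cannot reveal which one frees more alkaloid from plant fragments. Hydrate only if the outcome supports it, then judge the purchase against the extraction you have chosen.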